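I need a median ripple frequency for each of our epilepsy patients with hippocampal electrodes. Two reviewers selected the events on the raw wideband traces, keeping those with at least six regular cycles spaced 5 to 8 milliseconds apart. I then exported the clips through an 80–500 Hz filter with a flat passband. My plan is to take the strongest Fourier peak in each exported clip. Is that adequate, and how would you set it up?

A quick analysis would get little wrong here, unless you pooled the clips and let the patient with the most events dominate. Your plan of separate medians avoids that, and the filtered clips are suitable.

Filtered spectra mislead when events are chosen by their energy in the filtered band. A brief burst below 80 Hz can then be accepted and assigned a ripple frequency, and finding its true peak takes the unfiltered signal. Your reviewers chose events by raw cycle spacing. Periods of 5 to 8 milliseconds correspond to 125–200 Hz, comfortably within the flat part of your filter, so slower bursts never entered the set.

Go ahead with the exports. Center a tapered window on each oscillation, pad it with zeros, compute the power spectrum and take the maximum between 80 and 500 Hz. Report each patient's median, interquartile range and event count. State the spacing rule in your methods, since the medians describe ripples within that range. You do not need to reanalyze the wideband files.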